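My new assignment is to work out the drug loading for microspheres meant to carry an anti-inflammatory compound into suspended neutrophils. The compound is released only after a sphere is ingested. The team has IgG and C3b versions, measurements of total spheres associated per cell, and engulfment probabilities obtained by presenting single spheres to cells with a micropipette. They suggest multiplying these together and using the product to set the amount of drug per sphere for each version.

The loading depends on that engulfment probability, and I can't use the pipette value. Presented spheres may go in readily with either coating, while many C3b spheres caught in suspension could stay on the surface. I would then overestimate delivery and load too little drug. There is no general correction factor, so I have to measure our own particles.

I'll couple an Atto647 oligonucleotide to both versions, match coating densities, and shake them with neutrophils at 37°C, initially below the uptake plateau. Each sample then goes on ice and is split between buffer and 1 µM complementary oligonucleotide bearing BlackBerry Quencher for ten minutes, followed by fixation and cytometry.

The ingested share is f = (Q/U − r)/(1 − r). Here Q and U are the whole neutrophil population's background-subtracted means with and without quencher, and r is the corresponding ratio for free spheres. This assumes unchanged dye brightness inside cells. I'll also check sphere location by confocal microscopy.

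Drug per sphere then equals the target amount per cell divided by (associated spheres per cell × f), assuming complete release. Before committing, I'll measure both terms together for each donor under our intended exposure conditions.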